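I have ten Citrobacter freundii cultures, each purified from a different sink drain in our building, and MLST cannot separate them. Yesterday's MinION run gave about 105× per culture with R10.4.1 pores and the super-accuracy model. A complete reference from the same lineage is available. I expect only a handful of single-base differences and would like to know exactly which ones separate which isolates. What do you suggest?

Map the reads, call variants with both Clair3 and BCFtools, and score all ten cultures at every position that either one proposes. Filter the two outputs individually first. Quality 30 and frequency 0.9 are too harsh here, so try a frequency of 0.8 and pick quality limits from each score histogram. When scoring, use N unless one base clearly dominates on each strand.

The second caller matters because Clair3's `--haploid_precise` setting suppresses apparent heterozygotes, and some are real SNPs with excellent support. Base counting repairs that only if the position was reported in at least one culture. Resist admitting all the suppressed calls, as you would gain more mistakes than you correct. Expose them by dropping the flag, and keep just those that BCFtools and the raw counts endorse.

With so few differences, you also cannot afford to exclude repeats that have unique mapping and expected depth.

Finally, compare the callers' actual alleles, because equal totals can conceal different SNPs. Mapping is only a default and this combined procedure awaits benchmarking. Try polished assemblies on marginal clusters, and judge both against Illumina reads from some of your Citrobacter.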